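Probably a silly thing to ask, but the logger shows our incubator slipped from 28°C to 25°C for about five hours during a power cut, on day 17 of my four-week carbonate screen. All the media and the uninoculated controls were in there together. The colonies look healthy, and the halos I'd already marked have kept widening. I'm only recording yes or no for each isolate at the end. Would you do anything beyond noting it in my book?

No, I'd note it and carry on. Both 25°C and 28°C are ordinary growth temperatures for this sort of screen, and five hours is less than 1% of your four weeks. At most, growth slowed slightly for those few hours, which is very unlikely to change a yes or no result. All the media and controls had the same dip, and the healthy colonies and widening halos show that the assay is still working.

Write down the date, duration and lowest temperature, and that all plates were affected equally. Then read them against the uninoculated controls on day 28 as planned, with no need to add time or repeat anything.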